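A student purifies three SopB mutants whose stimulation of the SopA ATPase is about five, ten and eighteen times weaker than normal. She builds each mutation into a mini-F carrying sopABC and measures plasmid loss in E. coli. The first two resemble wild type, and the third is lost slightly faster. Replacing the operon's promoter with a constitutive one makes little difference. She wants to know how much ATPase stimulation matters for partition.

**Question 1. Do her results show that partition is unimpaired?**

No. Both promoters produce the proteins beside their centromere, an arrangement that can disguise substantial defects. The promoter swap left that arrangement in place.

**Question 2. Which experiment should come next?**

She should deliver each whole operon from a compatible low-copy vector to a test plasmid carrying sopC without sopAB or killing genes. Expression must let wild type stabilize it fully, while empty vector reveals maximum loss. Selecting only for the supply vector, she follows the plasmid-bearing fraction F for n generations and computes L = 1 − (Fₙ/F₀)^(1/n). Early samples matter, because modest mutant effects can grow to hundreds-fold or even a thousandfold.

**Question 3. What could she conclude from greater loss?**

She could link it to weak stimulation, provided that protein levels, copy number, DNA binding, partner binding and self-association match wild type. Her original assay shows natural tolerance, and the new one ranks alleles under sensitized conditions. She should report both, since the amplification is known for few alleles and its cause remains unresolved.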